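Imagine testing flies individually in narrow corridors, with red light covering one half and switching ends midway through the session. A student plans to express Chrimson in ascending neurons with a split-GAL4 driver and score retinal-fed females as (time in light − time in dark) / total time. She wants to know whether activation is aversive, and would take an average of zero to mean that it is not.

**1. Would a zero average justify her conclusion?**

It would not do so alone. In airflow-controlled quadrant arenas at 617 nm, walking, retinal-fed females of one empty split-GAL4 genotype with Chrimson are attracted to the light, while empty GAL4 controls are not. That is a reason to check her corridors, where a similar attraction could mask aversion. Switching ends removes only positional bias.

**2. What should she measure?**

She should cross empty split-GAL4 to her Chrimson stock and interleave those flies with her line in the same corridors, matching rearing, retinal and light. The effect estimate is the line mean minus the control mean, with individual flies as replicates. Should the control sit at zero, her original test will give about the same answer.

**3. Suppose the control favors light and her line scores zero. What follows?**

The neurons may drive avoidance, or the line may lack the control's bias. She should keep it as a candidate and test both genotypes with and without retinal, turning first to another driver if the gap is undiminished without it.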